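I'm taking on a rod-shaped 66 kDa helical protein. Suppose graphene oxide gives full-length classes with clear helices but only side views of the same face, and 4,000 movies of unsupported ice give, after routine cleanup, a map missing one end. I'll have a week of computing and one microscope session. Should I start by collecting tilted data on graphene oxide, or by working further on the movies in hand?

The usual fear is that 66 kDa is too small to align, but clear helices in the classes dispose of that. The weaker point is letting one consensus stand for every individual. A consensus follows the majority, and can look excellent while a sizeable minority disagrees. My short map would describe most of the particles, perhaps damaged at the air–water interface, and say little about those removed in cleanup. Going straight to tilting could spend my only session on noisier images of views I already own.

So the movies come first, because they may hide intact rods in orientations that the support doesn't offer. That's known from just one protein, and I'll have to measure my own fraction. I'll compare similar views between preparations to learn what marks the missing end. Then I'll reopen the uncleaned stack, take out the heavily populated short classes, and redo 2D classification with more classes until complete views stop emerging. Sparse classes stay if they show helices and that end. I'll select in 2D, as 3D classification can confuse the two forms.

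If the orientations complement the side views, I'll merge the intact particles, remove duplicates and refine. If they're useful but too few, the session goes to more untilted, unsupported ice. If there are no new views, I'll accept the signal cost of a 30–35° tilt trial, and continue only if it improves the map.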